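A hasty reader takes a tall step in an ion-conductance micrograph for a thick layer. But the probe hovers closer to strongly charged surfaces, so a highly charged support reads low and exaggerates a weakly charged layer lying on it.

Likewise, strong support for a group in a protein tree need not mean close ancestry. Slowly evolving sequences can gather together, probably because faster ones attract each other. Both readouts respond to an unintended property.

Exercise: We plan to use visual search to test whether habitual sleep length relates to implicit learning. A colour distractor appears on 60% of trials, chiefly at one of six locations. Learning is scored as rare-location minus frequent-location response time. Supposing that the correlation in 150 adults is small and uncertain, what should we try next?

Solution: The score is a drop in a penalty that itself differs between people, and bigger penalties allow bigger drops. Attentional capture thus intrudes as charge and evolutionary rate do. If short sleepers are more easily captured, their learning will be overrated, and recruiting more people won't cure that.

Go back to the distractor-absent trials. Compute capture as rare-location minus absent time, dividing the rare-location trials between the two scores. Report the sleep correlation both raw and with capture partialled out.

Separately, this score's reliability is known to lean on extreme participants. Recompute it and the correlations without bivariate outliers, using a preset cutoff such as a squared robust distance above 13.8. If almost no reliability remains, report that the test cannot settle the question.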